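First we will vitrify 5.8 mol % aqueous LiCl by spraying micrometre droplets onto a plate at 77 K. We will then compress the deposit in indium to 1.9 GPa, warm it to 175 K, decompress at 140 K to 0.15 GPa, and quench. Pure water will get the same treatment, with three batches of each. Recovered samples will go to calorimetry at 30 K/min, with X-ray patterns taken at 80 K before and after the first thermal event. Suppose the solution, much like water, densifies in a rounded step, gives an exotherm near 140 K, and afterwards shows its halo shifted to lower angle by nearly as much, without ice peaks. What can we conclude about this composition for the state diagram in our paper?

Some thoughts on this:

In pure water, a densification step followed by an exotherm and a halo shift on reheating is the familiar signature of conversion between low- and high-density glasses. Crystallisation could also release heat, but the absence of ice peaks afterwards makes that an unlikely main cause. Three batches and identically treated water likewise make a handling accident improbable.

A single glass can nevertheless give all three observations, though results differ between laboratories on whether this happens in such solutions. Under pressure it yields and compacts over a range, producing a rounded step. Annealing and quenching trap that dense structure. When mobility returns at ambient pressure, it expands and releases stored enthalpy, moving the halo to lower angle. Both relaxation and a true transition need molecular mobility, so both could occur near 140 K. The size of the shift shows how far apart the end structures are, but two patterns cannot show whether the sample jumped or passed through every structure between them.

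The composition makes this a serious alternative. At 5.8 mol % there are about 16 waters per LiCl, and the first hydration shells involve roughly six to ten. Only about half the water remains to form an open tetrahedral network, which could be too little for cooperative switching. Separation into water-rich and salt-rich regions is another possibility, since expansion of the water-rich part could move the halo without representing a transition at the nominal composition.

The supported conclusion is that this solution densifies and then reverts towards a more open amorphous structure without detectable crystallisation. Marking a first-order-like polyamorphic transition would carry a substantial risk of misclassification, so enter the point as unresolved. To settle it, warm samples in small increments through the exotherm, recording a pattern at 80 K after each, alongside water. Two halos exchanging intensity would support conversion between distinct states, though not necessarily of equal salt content, whereas one steadily moving halo would indicate continuous relaxation.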